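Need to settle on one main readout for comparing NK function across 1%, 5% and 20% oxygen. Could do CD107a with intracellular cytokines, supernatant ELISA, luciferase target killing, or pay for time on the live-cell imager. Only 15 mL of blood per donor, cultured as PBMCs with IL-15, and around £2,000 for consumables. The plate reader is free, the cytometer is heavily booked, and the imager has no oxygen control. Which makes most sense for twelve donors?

I'd use CD107a with intracellular IFN-γ. It measures NK responses directly in PBMCs, and fixed samples can wait for a cytometer slot. Fifteen mL should yield 15 to 25 million PBMCs, which is plenty.

1. Culture for three days at each oxygen level with the same IL-15 dose, using medium equilibrated overnight. By day 7 in low-dose IL-15 (1 ng/mL), the hypoxic CD107a deficit can vanish and the IFN-γ difference reverse, the latter probably because normoxic cells divide and lose output. Confirm the timing in two or three donors.
2. Plate 500,000 PBMCs per well alone or with 100,000 K562, in duplicate, adding anti-CD107a at the start.
3. Add monensin and brefeldin A after an hour, then incubate for four more. Keep each plate at its assigned oxygen and make additions quickly, since medium reoxygenates.
4. Stain for viability, CD3 and CD56, fix, then stain for IFN-γ. Keep cold and dark, and acquire within two or three days, running each donor's conditions together.

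That makes 144 samples, or roughly six to eight hours of acquisition. A titrated five-colour panel should fit £2,000, but check whether cytometer fees come out of it. Make background-subtracted CD107a positivity your primary endpoint, compared within donors.

Luciferase killing is the better choice if you can't get those hours, must culture for a week or need actual target death, which can stay impaired despite normal degranulation. It requires target-only controls at each oxygen level and equal reoxygenation before reading, because luciferase uses oxygen. ELISA can't identify the producing cells, though supernatants are worth freezing before adding inhibitors. Skip the imager, which would reoxygenate everything.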